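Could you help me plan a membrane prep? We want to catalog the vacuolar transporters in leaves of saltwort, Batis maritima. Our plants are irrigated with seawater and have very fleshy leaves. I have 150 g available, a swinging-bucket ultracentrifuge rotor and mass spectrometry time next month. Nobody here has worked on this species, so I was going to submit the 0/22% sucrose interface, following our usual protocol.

Spend one overnight run finding the tonoplast before you commit samples. Your protocol captures membranes lighter than about 1.09 g/mL. In Salicornia bigelovii, also a salt-loving succulent, shoot tonoplast lies nearer 1.11–1.13 g/mL, equivalent to 26–31% (w/w) sucrose. Should Batis share that trait, you would discard most of your target and could miss scarce transporters. The figure is an estimate for a single species, which is why you need to measure yours.

**Prepare the membranes.** Determine leaf sap osmolality and adjust your homogenization medium to match, using sucrose. Settle on one EDTA and magnesium recipe, as endoplasmic reticulum runs denser when ribosomes remain attached.

**Spread them by density.** Load the microsomes onto continuous 20–45% sucrose and centrifuge at 4°C and 100,000 × g for around 14 hours. Divide the gradient into twelve equal portions and take refractometer readings. Convert weight percent, w, using density ≈ 0.998 + 0.0038w + 0.000017w² g/mL at 20°C.

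**Identify them.** Probe each portion for V-ATPase (tonoplast), P-type H⁺-ATPase (plasma membrane) and PsbA (thylakoid). If your antibodies fail on Batis, substitute bafilomycin-sensitive ATPase, vanadate-sensitive ATPase and chlorophyll, respectively. Follow mitochondria and endoplasmic reticulum too, or their proteins could enter your catalog as vacuolar.

**Choose the cut.** Work out how much of the total tonoplast marker each portion contains, alongside its enrichment per milligram. The purest portion may contain very little. Submit the pooled peak, and for later batches collect between two steps that closely flank its measured density.

If a batch cannot wait, an untested fallback is 24% over 34% sucrose for two to three hours at 100,000 × g. Take the 24/34% interface, but assay the top band and pellet before discarding either.

Reserve any vesicles intended for transport work before carbonate or urea treatment, and test them for bafilomycin-sensitive, ammonium-reversible fluorescence quenching.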